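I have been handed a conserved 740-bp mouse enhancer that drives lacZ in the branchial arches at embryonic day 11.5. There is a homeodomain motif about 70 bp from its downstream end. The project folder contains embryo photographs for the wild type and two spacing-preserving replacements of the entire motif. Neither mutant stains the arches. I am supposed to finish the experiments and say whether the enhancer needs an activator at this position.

Two replacements make an accidentally created site unlikely, but both could leave a damaged protein complex that shuts down everything else. A third would not settle that. I most need to see what happens when the whole neighborhood is gone.

I will truncate 110 and 160 bp from that end and run both beside the wild type, scoring stained embryos out of all transgenics, pattern and strength. Deleting just the motif could repeat the local damage.

If the truncations also lose staining, activating input is supported. If staining survives, the remainder can work without the site. I will then invert 50–80 bp around it, with and without a replacement, using two sets of breakpoints. Rescue supports local disruption, provided the unmutated inversion works. Evidence for such rescue is thin, so I cannot count on it.

A truncation could also remove a real activator together with its repressor. Before dismissing activation, especially without rescue, I will mutate neighboring sites alone and with the replacement, looking for increased or restored staining. Any claim about the native gene will require editing the locus.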